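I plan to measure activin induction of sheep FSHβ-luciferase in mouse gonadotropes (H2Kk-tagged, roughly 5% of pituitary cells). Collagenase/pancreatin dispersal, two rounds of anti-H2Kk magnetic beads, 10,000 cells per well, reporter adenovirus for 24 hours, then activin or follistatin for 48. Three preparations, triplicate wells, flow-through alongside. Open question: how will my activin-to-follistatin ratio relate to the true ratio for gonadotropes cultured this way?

I imagine a gonadotrope being cut loose by proteases, coated with beads and held twice against a magnet. It loses its neighbours and probably some surface receptors. It then has at least a day to replace those receptors before treatment, and two more to respond, so the dispersal injury should have largely passed. Losing GnRH pulses and tissue contacts may change it, but that is part of being cultured this way.

Who comes through the sort with it? Starting from 5%, a rough twentyfold enrichment in the odds per round gives about 50% purity after one round and 95% after two. The remaining cells take up adenovirus too, but they should express the FSHβ promoter poorly. Even if they made up 10% of the well, matched the gonadotropes' basal output and ignored activin, a true ratio of eight would read as 7.3. Halving the ratio would require them to supply more than half the basal light, which seems unlikely after two rounds. The flow-through will indicate how bright those cells are, bearing in mind that it includes some escaped gonadotropes.

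During infection, my cell may make some luciferase under the influence of endogenous activin, which could inflate the follistatin baseline if it persisted. However, firefly luciferase has a cellular half-life of a few hours, so after 48 hours that early enzyme is essentially gone. The light at lysis reflects the treatment the cell is then experiencing. Both sets of wells were also infected before treatment began, so reporter delivery cancels.

I expect your ratio to be close to the true reporter ratio for gonadotropes cultured this way, perhaps low by roughly 10% or less because of residual cells. I would report it without correction, describing it as activin induction over a follistatin-suppressed baseline.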